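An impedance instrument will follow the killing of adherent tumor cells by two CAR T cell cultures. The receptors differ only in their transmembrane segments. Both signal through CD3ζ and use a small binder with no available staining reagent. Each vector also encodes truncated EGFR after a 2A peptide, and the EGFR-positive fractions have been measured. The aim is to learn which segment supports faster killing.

Let N be the number of cells, f the EGFR-positive fraction, and r the average CAR protein per transduced cell. A well receives N × f × r receptor. Matching N × f therefore matches receptor input only if r is similar.

The shared transcript cannot guarantee this, because the two proteins accumulate separately. In one construct, r can approach zero while f stays high. How often is unknown, so measure it first.

Both receptors contain cytoplasmic CD3ζ, so one antibody detects both on a reducing western blot. Load equal protein, include untransduced cells, and find the additional band above endogenous CD3ζ at 16 kDa. Its unsaturated signal C scales with N × f × r for the cells loaded, while the loading control L scales with N. Hence:

r ∝ (C ÷ L) ÷ f.

This rough estimate has no validated cutoff and does not establish surface display. Similar values justify matching EGFR-positive counts, while substantially different values confound the killing curves. If C is nearly absent, sequence the plasmid and retest without the marker cassette before judging that segment.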